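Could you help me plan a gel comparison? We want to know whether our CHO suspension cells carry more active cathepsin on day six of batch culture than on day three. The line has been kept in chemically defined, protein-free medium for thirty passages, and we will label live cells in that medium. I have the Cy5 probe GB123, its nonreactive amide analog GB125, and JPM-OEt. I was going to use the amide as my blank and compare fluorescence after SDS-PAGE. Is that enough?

Your approach is sound, provided you include the inhibitor. The amide stops being a blank when cells carry serum albumin into the lysate. Non-quenched Cy5 probes of this family label albumin without their warhead, so both the active and amide lanes show a strong band near 66 kDa even after SDS-PAGE, while the quenched probe GB119 gives only a weak one. Your cells have spent thirty passages in protein-free medium and will be labeled in it, so that source of signal is absent. You can proceed in the usual way.

1. Sample at least three independent cultures on each day. Record viability and adjust them to the same viable cell density, so that each sample sees the same amount of probe per cell.
2. Split each sample and pretreat for one hour with either 50 µM JPM-OEt or 0.1% DMSO. This tests whether labeling depends on protease activity.
3. Add 1 µM GB123, 1 µM GB125 or vehicle to portions of each half, and incubate for four hours. The amide tests whether labeling depends on the warhead. Treat these concentrations and times as starting points.
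4. Wash and lyse the cells, measure protein, and heat in reducing sample buffer. Freeze the early samples so that both days can share a gel.
5. Load equal protein, scan the whole gel below saturation, and then stain for total protein.
6. Confirm that the vehicle and amide lanes are essentially blank. Look for cathepsins B and L at roughly 24–35 kDa in the GB123 lanes, and accept bands that the inhibitor suppresses. Investigate any amide signal at those sizes before scoring.
7. Subtract local background from each accepted band, divide by total protein, and calculate the ratio of day six to day three for each culture.

Report those ratios with their spread. You have no reason to change probes or add albumin controls.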